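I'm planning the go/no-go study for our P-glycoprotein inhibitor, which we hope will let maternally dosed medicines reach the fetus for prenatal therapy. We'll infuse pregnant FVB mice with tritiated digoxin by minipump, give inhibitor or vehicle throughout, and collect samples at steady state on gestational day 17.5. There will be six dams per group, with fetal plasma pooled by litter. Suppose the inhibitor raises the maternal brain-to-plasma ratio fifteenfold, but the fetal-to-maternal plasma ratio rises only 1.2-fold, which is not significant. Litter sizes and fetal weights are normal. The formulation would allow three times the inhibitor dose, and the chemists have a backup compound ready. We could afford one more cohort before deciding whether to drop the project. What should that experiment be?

A fifteenfold rise in the brain ratio tells us that the inhibitor circulates and strongly blocks P-glycoprotein. The placenta might need more, but it is bathed in maternal blood, so poor access is an unconvincing explanation. Six litters per group could miss a modest effect, though hardly a severalfold one, and normal litters argue against gross placental damage.

Now ask whether complete inhibition would have moved the fetal ratio. Digoxin works as a brain probe because tight endothelium leaves it little route around the pump. At steady state, the ratio reflects pumping relative to all other exchange, so a bypass could make even an active pump look unimportant.

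The mouse placenta has two syncytial layers joined by gap junctions, with P-glycoprotein on the maternal-facing membrane of the second. A drug entering the first layer could pass through those junctions into the second without crossing the membrane containing the pump. Digoxin, at about 780 daltons and only moderately lipophilic, plausibly does so. The human placenta has one syncytial layer, so this particular failure need not carry over to patients.

Tripling the dose or trying the backup would leave that bypass open, and you could drop a useful compound after another uninformative result. You need a substrate less able to travel through watery channels. Paclitaxel is similar in size, but partitions strongly into membranes and binds intracellular proteins, so I would expect its transfer to depend more on the pump.

Spend the cohort repeating the infusion with tracer paclitaxel, comparing vehicle with the present inhibitor dose. Include vehicle-treated Mdr1a/1b knockout pregnancies to show what complete blockade achieves, and measure intact drug so that metabolites cannot blur the ratio. Continue if the inhibitor closes much of the gap to the knockouts, and stop if a large gap remains. I am fairly confident that digoxin understated your effect, though less sure of the mechanism.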